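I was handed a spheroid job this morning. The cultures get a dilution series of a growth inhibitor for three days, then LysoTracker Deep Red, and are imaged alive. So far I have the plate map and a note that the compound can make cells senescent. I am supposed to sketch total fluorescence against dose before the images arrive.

My instinct is to draw a senescence hump, but what am I summing? This dye labels the living outer layers, so the total reflects viable tissue. Arrested spheroids may be slightly brighter per pixel, yet they end up smaller than controls, and size wins. I'll draw a falling curve with its midpoint near the expected ATP EC50, possibly severalfold below overt killing. If arrest comes well before death, I'll draw two downward steps. The evidence covers few models and short exposures, so I'll request ATP from the same wells.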